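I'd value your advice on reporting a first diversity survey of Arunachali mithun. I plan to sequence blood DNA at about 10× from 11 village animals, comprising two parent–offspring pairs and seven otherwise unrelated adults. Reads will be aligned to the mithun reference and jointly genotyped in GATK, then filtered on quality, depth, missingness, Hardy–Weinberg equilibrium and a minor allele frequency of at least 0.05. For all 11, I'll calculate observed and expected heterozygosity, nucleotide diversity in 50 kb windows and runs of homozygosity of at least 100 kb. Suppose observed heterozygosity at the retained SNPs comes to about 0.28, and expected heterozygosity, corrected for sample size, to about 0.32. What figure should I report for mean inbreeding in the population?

I'd report about 0.125, from 1 − 0.28/0.32, labelled as F_IS, the heterozygote deficit relative to random mating.

Do the relatives distort that? They make up only two of the 55 possible pairs, each with a kinship of 0.25, so they add roughly 0.009 to average kinship. That lowers expected heterozygosity by about 1%, and correcting it would move your estimate only to around 0.13. That is too little to matter with 11 animals, so I'd keep them all and state the relationships.

Give both heterozygosities and an uncertainty interval alongside it, and report the fraction of the genome in runs of homozygosity separately, since that measures inbreeding against a different baseline.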